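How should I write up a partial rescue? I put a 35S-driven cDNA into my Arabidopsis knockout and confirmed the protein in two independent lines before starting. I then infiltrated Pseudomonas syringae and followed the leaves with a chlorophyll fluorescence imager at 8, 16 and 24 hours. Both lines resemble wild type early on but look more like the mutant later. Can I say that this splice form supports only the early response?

Not yet. First find out how much protein the imaged patches contain at those three times. Your initial blot could mislead either way, since 35S output can weaken, persist or strengthen during the first day of infection. Evidence for weakening is slim, and why labs disagree is unknown, so test it directly.

Image parallel plants and harvest their infiltrated patches immediately. Include both lines, the knockout and wild type, with untreated baselines and mocks for each time. Assay transcript and protein with reagents recognising both native and introduced products. Normalise to references you have shown to withstand infection, not another 35S reporter.

Divide each infected line's level by its mock level for retention, then by the infected wild-type level to see whether supply keeps up. That second comparison is crucial, because wild type may induce its gene enough to cancel your transcript surplus.

If protein runs short late, dosage could explain the partial rescue, although reduced levels can still complement. If it matches or exceeds wild type throughout, your splice-form explanation becomes more plausible.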